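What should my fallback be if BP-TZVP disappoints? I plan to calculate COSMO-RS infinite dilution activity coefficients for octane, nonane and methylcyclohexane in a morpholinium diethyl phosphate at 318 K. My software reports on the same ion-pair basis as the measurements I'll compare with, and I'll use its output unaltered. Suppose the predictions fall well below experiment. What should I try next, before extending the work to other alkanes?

**Best answer:** Most people would first suspect the factor of two between separate ions and ion pairs, but your two sets of values already share a basis.

The thing to question is the assumption behind most fallbacks, that a poor prediction calls for a more expensive calculation. That works when the part you upgrade is the main source of error. If the weakness lies in another part of the model, you may simply exchange one bias for another. Here the weaker part is probably the treatment of interactions in the liquid, which remains approximate however good the quantum chemistry is.

The obvious step up is BP-TZVPD-FINE, and in diethyl phosphates it can overshoot alkanes roughly tenfold and cycloalkanes four- to sixfold. Having tried both respectable levels, you might abandon COSMO-RS with its best option untested.

Try stepping down to BP-SVP-AM1. For hydrocarbons in these liquids it tends to be closest, although it too runs low. Regenerate both ions and all the solutes with AM1 geometries and BP/SVP COSMO single points, and use the matching parametrization.

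Not every lab finds this ordering, so check all three levels against your measurements. Take the mean of ln(predicted/measured) to see the bias, and choose by its root mean square. Percentage errors would flatter the low predictions, which can never miss by more than 100%. Choose separately for each family, because FINE is usually best for alcohols, ketones and ethers.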